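A probe can alter a living process, leaving even the controls treated.

Antibody added to label a protein leaving endothelial cells traps it at the exit. Combined with an actin-disrupting drug, this makes secretory granules fuse with one another far more often, probably by stalling membrane retrieval. The drug wrongly gets all the credit.

Fluorescent sensors for the lipid PI3P sequester their target and break up the cell's recycling hub. Because cargo release remains normal, that familiar readout conceals the disturbance, which shows up on comparison with sensor-free cells.

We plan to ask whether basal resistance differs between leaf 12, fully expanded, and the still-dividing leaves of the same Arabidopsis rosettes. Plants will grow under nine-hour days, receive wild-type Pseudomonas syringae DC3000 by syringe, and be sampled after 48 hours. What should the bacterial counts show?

Match the parts:

- DC3000, with its coronatine, corresponds to the antibody or sensor.
- Leaf age, like the drug, may interact with the probe.
- Equal counts, like normal cargo release, may falsely reassure.

Expect possibly identical counts, even if mature leaves resist better. Coronatine probably masks their advantage by suppressing salicylic acid defenses inside the leaf, so bypassing stomata is no protection.

A coronatine-deficient mutant can reveal greater growth in young leaves. Since laboratories differ on this, check by infiltrating an existing mutant and its parent separately at OD600 0.0002. Confirm matching day-zero counts, calculate young minus mature log₁₀ CFU/cm² for each strain at 48 hours, and test the interaction across three experiments.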